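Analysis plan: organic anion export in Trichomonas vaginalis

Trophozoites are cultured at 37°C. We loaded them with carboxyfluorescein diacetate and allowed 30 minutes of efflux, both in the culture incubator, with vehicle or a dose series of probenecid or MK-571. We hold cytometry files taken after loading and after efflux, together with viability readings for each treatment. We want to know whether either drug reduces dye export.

We will analyse the data at the temperature already used. Assaying at growth temperature can hide inhibition when a parasite is cultured cool, as with Trypanosoma cruzi epimastigotes at 27°C, whose controls probably clear dye faster at 37°C. These trophozoites were grown and assayed at 37°C, so that concern does not apply and no second temperature arm is needed.

After selecting single cells, we will set a threshold at the matched vehicle control's 95th percentile. The response at each dose will be the treated percentage above that threshold minus the control percentage. We will divide treated median fluorescence by control median fluorescence to obtain the inhibition index, and the post-loading median by the post-efflux median to obtain the efflux index.

Doses that reduce viability will be excluded from conclusions about transport. The post-loading files will show whether brighter cells merely started with more dye. Dose-dependent retention accompanied by a falling efflux index will be read as inhibitor-sensitive export, without assigning a transporter. A flat response will be reported as no detectable inhibition over the tested range.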